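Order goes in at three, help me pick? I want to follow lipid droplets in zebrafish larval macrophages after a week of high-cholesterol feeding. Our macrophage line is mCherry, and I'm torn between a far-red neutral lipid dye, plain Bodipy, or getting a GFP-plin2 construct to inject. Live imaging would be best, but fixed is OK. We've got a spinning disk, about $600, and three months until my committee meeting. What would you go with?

I'd order plain Bodipy 493/503. It works in live larvae, separates well from mCherry, and usually costs under $200, leaving money for diet supplies and glass-bottom dishes. You could have pilot images within a few weeks.

Skip the construct for this deadline. Injected mRNA will be gone before feeding ends, plasmid expression is mosaic, and a stable line takes longer than you have. PLIN2 overexpression can also enlarge droplet stores. A far-red dye is better if you need green for another reporter or autofluorescence proves overwhelming, but penetration in whole larvae is less predictable, and you'd need a 640 nm laser. If you buy a backup, I'd try LipidTOX Deep Red on fixed fish.

Feed 4% cholesterol by weight from 5 to 12 days post fertilization, with siblings on matched control food, and check that your animal protocol covers those ages. Fast them overnight to reduce gut signal. Stain with about 1 to 2 µg/mL Bodipy for 30 to 60 minutes in the dark, rinse three times, and mount in 1% low-melt agarose with tricaine. Image the caudal vein region, where the fish is thin and lipid accumulates, ideally with a 40x or 60x water objective and 0.5 to 1 µm steps. Acquire the channels sequentially and keep the 488 power low.

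Bodipy also labels lipid in vessels and neighboring tissue, so count only spots inside the mCherry volume in 3D. Include unstained larvae from both diets, because macrophages can contain autofluorescent material. Aim for 10 to 15 larvae per group across three clutches, treating each fish as one measurement. While the first batch feeds, practice on spare larvae and confirm that mCherry is still bright at 12 days.

If live imaging is troublesome, fix in 4% PFA overnight at 4°C and stain afterward, avoiding methanol and detergents so the droplets survive.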